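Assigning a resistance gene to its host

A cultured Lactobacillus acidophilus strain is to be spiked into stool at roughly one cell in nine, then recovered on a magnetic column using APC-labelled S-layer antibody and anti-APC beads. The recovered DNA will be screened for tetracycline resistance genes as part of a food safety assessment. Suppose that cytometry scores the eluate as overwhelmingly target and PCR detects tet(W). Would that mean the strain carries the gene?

That result would not establish ownership, as the origin of the signal shows.

PCR samples all the DNA in the eluate, so:

total gene copies = copies from the target + copies from everything else.

Assigning the gene to L. acidophilus requires ruling out the second term. Yet other species accompany it through ordinary column washing, even with a highly selective antibody, and a small minority can give a positive PCR. Cytometry cannot exclude them: a faecal eluate scoring about 95% target may look much less pure by sequencing.

It follows that we must shrink the second term while retaining the first. After binding the beads and washing, suspend the cells in 0.25% (w/v) trypsin-EDTA, incubate at 37 °C for 15 minutes, and apply them to the column. This lowers carry-over, probably by releasing bacteria stuck to the target, which remains fluorescent and is still captured.

A stool eluate will nevertheless remain mixed, so assess it by plating and 16S sequencing alongside cytometry of both fractions. Assign tet(W) to the strain only if it is also present in restreaked, identified L. acidophilus colonies.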